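A protein smear that survives boiling is easily scored as "not amyloid", because familiar yeast amyloids dissolve with heat. Yet especially sturdy ones persist, and some appear on the gel only after boiling, probably as huge aggregates break apart.

An unshifted prion band is just as easily dismissed as failed digestion. Enzyme treatment usually trims the disease-associated protein, but on steel it can persist without shifting, possibly because its cutting sites are covered. The steel is still contaminated.

Both errors treat the best-known appearance as the only valid one.

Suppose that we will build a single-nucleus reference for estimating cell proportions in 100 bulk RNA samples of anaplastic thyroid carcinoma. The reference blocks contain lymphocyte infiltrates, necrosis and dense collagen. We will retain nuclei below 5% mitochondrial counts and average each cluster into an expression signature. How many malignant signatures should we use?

The number depends on an admission rule applied before classification, and such rules can make atypical classes disappear.

| Case | Requirement | Real case lost |
|---|---|---|
| Amyloid | Dissolves on boiling | Resistant aggregate |
| Prion | Band shifts | Steel-bound protein |
| Tumor | Few mitochondrial counts | Nucleus from dying tissue |

The reference could therefore contain too few malignant states, passing that omission to every bulk estimate.

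Death inside these tumors can leave a large share of malignant nuclei rich in mitochondrial RNA. Before counting signatures, relax the limit to about 50%, a figure with limited validation. Subcluster the high-mitochondrial group, check lineage and copy number, and seek cleaved caspase-3 in adjacent tissue. Drop low-complexity groups without identities, then build a signature for each distinct, supported malignant population.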